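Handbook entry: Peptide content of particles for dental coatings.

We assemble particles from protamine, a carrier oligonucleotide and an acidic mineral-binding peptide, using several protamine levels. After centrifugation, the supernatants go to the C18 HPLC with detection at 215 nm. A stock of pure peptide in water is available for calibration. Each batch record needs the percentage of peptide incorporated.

These supernatants contain leftover protamine, while plain standards have none. Without it, acidic peptide can linger into the next injection despite stronger gradients, flattening calibration and understating incorporation.

1. Remove particles first, because extra protamine could alter binding.
2. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant, so that they behave alike.
3. Confirm clear mixtures and resolved peaks, since precipitation or coelution invalidates results.
4. Follow the highest standard with a protamine-only blank, because evidence for this 75 µg/mL dose is limited. If peptide appears, increase the dose.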